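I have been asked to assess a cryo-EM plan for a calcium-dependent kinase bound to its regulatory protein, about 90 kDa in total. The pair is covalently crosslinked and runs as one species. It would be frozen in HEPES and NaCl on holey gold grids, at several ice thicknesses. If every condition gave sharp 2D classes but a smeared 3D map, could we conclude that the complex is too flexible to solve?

Dissociation is what colleagues will suggest, but the crosslink holds the partners together. I notice instead that every condition puts the same molecular surface into the same sort of thin film. If one face prefers the air–water boundary, as probably happens with strongly oriented particles, changing thickness may leave the same views missing each time. Those that remain can average beautifully in 2D while giving little depth information.

Kinase–cyclin complexes of this size can fail in just that way. Ours has a different partner, so I can only suspect it. Still, repeated smearing wouldn't prove flexibility, and we might abandon a rigid, solvable complex. I would look for clustered viewing angles, with the smear running along the dominant one.

If I find them, I want to change the sample before resorting to tilt, which fills only part of the gap. For small CDK–cyclins, 200 µM of a particular lysine-rich, 21-residue peptide resembling the cyclin B1 amino terminus can enable maps near 2.3 Å from just 0.4 mg/mL protein. That rests on little evidence, and our kinase is outside it. I'll order the peptide now, add it on ice at those concentrations, and freeze an untreated aliquot alongside. Then I'll compare coverage and directional resolution in 3D, using at least 500 movies each. Broader views with cleaner density would justify a full collection, and I'll invoke flexibility only if blur survives good coverage.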